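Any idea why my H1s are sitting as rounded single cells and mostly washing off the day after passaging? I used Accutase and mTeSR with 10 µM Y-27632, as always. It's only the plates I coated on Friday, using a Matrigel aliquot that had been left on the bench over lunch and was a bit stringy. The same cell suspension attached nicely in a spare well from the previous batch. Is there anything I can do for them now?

The Matrigel almost certainly gelled on the bench, leaving too little in solution to coat the plates. It starts setting above about 10°C, and your spare well shows that the cells and medium were fine.

A rescue is worth trying today, although survival after a day unattached will be low.

- Coat new wells from a properly thawed aliquot, diluted in cold DMEM/F12, for an hour at room temperature. Vitronectin or laminin-521 will also do.
- Collect the medium before any more washing, and gently pipette off the loose cells. Use a brief Accutase treatment for any that hold on.
- Spin at 200 g for four minutes, resuspend in mTeSR with fresh 10 µM Y-27632 and check with trypan blue.
- Pool the survivors into one or two wells, aiming for at least 50,000 live cells per cm², and leave them overnight.

If most are dead, or nothing has spread by tomorrow, let them go. Your good well is the best source anyway, so feed it daily and expand it at 70 to 80% confluence, with a frozen vial as backup. Give any rescued cells a passage or two before using them in experiments.

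Discard Friday's remaining plates and that aliquot, since rechilling won't reliably restore it. Next time, thaw on ice in the fridge and use chilled tips.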